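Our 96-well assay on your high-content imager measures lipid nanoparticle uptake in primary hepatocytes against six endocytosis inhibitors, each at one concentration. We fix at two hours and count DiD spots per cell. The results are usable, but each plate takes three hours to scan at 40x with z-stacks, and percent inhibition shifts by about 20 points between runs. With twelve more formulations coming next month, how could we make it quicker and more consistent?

I'd switch to 20x, image one plane or a three-plane projection, and measure integrated DiD spot intensity per cell, which holds up better than counts when endosomes merge. Use laser autofocus, 2x2 binning and enough fields for about 500 cells per well. That should bring a plate down to roughly 30 minutes. Rescan an existing plate first to check that the inhibitors rank the same, and fall back on 40x with fewer fields if they don't.

The drift most likely comes from the hepatocytes, so keep the lot, seeding density and time after plating constant. Next comes serum, because uptake of many LNPs depends on ApoE. Use one lot, or serum-free medium with about 1 µg/mL ApoE3. Finally, a single inhibitor concentration may sit on the steep part of its curve. Titrate once, choose a nontoxic dose near the plateau, and freeze single-use aliquots.

Your old data can help separate these. Shifting vehicle values suggest cells, serum or particle ageing, whereas one wandering inhibitor suggests its dose or stock.

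For the twelve formulations, run triplicates with a reference LNP on every plate, subtract particle-free background, and normalise each formulation to its own vehicle wells. Keep detergent out of the staining steps, since it extracts DiD.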